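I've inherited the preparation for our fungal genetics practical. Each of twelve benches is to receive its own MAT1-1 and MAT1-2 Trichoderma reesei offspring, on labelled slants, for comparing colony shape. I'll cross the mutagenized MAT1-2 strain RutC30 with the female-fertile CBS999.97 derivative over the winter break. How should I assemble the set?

The class needs equal numbers, but I'll be drawing on the survivors of a cross with a genetically battered parent. Where chromosome damage kills some spores, alleles that travel with it dwindle, and blind picking just reproduces the shortage.

Something of the sort probably affects MAT1-2 here. From two dozen isolates I'd expect six or seven, leaving nearly half the benches without a pair.

This cross doesn't give 1:1 among viable progeny. It gives about 27% MAT1-2, and the enrichment reported for high secretors is no guide to that overall share. I'll let the rarer type set the batch size: 65 established isolates for 95% assurance of twelve, or 80 using a cautious 22%. I'll raise 80, picking every germling from sparse water-agar plates, and type them against both testers before labelling any slants.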